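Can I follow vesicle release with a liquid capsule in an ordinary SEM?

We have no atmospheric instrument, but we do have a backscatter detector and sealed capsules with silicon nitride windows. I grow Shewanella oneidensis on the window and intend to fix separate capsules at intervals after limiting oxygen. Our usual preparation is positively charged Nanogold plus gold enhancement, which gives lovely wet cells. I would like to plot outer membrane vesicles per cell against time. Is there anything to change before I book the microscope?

Yes, stain the membranes with heavy metals after the gold. Your capsule forms its image much as an atmospheric SEM does, from electrons scattered back through a window, so it faces the same contrast problem. Gold that makes a whole bacterium obvious can leave a vesicle lost in the background, probably because so little sits on it. You could get a flat time course while release is actually rising.

Ask the manufacturer whether the capsule tolerates the reagents, then process it open in a fume hood. This adaptation of the NCMIR stain takes two days, at room temperature unless noted.

Start with half an hour in 1% paraformaldehyde and 3.5% glutaraldehyde, buffered with 0.1 M phosphate at pH 7.4, and rinse. From here on, follow every label, enhancer and stain with three 3-minute distilled water washes. Use your 1.4 nm cationic Nanogold at 6 µM for 20 minutes, followed by 10 minutes of enhancement.

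Now comes the part that reveals vesicles. Flush with pH 7.4 buffer made of 0.15 M cacodylate and 2 mM calcium chloride. Incubate for 20 minutes with 2% osmium tetroxide and 1.5% potassium ferricyanide in the same buffer, which puts metal into the lipid. Next, use filtered 1% thiocarbohydrazide for 20 minutes, so that a further 30 minutes in 2% aqueous osmium tetroxide deposits more. Leave 2% aqueous uranyl acetate on overnight at 4 °C, and finish with 2 minutes of 0.4% lead citrate. Fill with about 10 mg/mL glucose, seal, and start at 30 kV if the window allows it, going no higher than roughly 20,000×.

I can't vouch for the sensitivity in your holder, so try purified vesicles with and without the counterstain first. A stained capsule of medium will expose precipitates, and negative-stain TEM can confirm budding. Plot counts both per cell and per 100 µm². They cover at most the nearest 2–3 µm, so total release needs a supernatant assay.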